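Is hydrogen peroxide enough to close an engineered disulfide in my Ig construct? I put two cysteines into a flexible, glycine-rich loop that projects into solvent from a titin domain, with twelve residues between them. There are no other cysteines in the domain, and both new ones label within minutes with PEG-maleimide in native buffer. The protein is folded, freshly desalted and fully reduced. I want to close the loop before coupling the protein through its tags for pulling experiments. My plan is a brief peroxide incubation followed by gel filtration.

Yes, that should work. The deciding detail is your labeling result. If something as bulky as PEG-maleimide reaches both cysteines in the folded protein, peroxide will reach them too.

People run into trouble with titin domains when the pair is tucked into the core. Those cysteines may barely respond to days of peroxide, and the remedy is an overnight reaction with copper chloride added. Your loop has no such protection, so there is no reason to start with a metal that can damage other residues.

Use dilute protein to favor closure within each molecule, add a modest excess of peroxide, and take a few time points. Stop at the earliest one where PEG-maleimide no longer shifts the band, and then run your column. Confirm that the product is monomeric on a nonreducing gel. Its intact mass should drop by 2 Da, whereas gains in multiples of 16 Da would indicate overoxidation.

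If you borrow a titin protocol that ends with TCEP, skip that step. It would reopen a bond as accessible as yours.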